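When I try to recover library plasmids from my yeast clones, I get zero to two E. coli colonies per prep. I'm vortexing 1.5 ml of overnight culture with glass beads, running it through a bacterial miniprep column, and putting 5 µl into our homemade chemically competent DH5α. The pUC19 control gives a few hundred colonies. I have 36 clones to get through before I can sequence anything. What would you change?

I'd change the competent cells first. Yeast preps contain very little plasmid, and if your control used 1 ng of pUC19, a few hundred colonies is only about 10^5 to 10^6 per µg. You want at least 10^8. Electroporate 1 to 2 µl of water-eluted DNA, or buy high-efficiency chemical cells and use 5 µl per 50 µl. Recover for an hour in SOC and plate everything. Try two existing preps this way before remaking any.

If counts stay low, improve lysis. Pellet 5 ml of selectively grown culture and digest with about 50 units of Zymolyase in P1 for an hour at 37°C, or bead-beat for a full five minutes. Include the optional column wash, dry it well and elute in 30 µl. Adding more eluate often backfires because yeast preps inhibit transformation.

You can also start sequencing now. Boil a little colony in 20 µl of 20 mM NaOH for ten minutes, amplify 1 µl with vector primers flanking the insert, and sequence the product. For large genomic inserts, use rescued plasmid instead. Identifying duplicates may shrink your 36 considerably.

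Keep the colonies you already have, since one can be enough. Where possible check two or three per clone, as yeast can carry several library plasmids, and retransform each candidate to confirm the phenotype.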